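A HeLa cell stained with SiR-actin can sprout blisters along its edge, even at a low dose. The dye probably stabilises the filaments to which it binds. Division may still run on time, so nothing obvious warns that the outline being measured is partly the stain's work.

A tagged fragment used to follow the yeast prion protein Sup35 can deceive differently. One deletion normally enlarges the protein's aggregates, but with the fragment present, mutant and wild type look alike, possibly because it attracts chaperones. Both tools alter their subject, one creating a feature and the other erasing a difference.

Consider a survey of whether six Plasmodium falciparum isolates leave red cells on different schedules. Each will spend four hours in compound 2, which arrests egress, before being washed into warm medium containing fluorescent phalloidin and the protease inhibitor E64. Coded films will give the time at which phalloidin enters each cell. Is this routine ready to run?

Every sample will be read in the presence of something that acts on the process under study. Such an addition can move the baseline and flatten real contrasts, however evenly it is applied.

Like the stain, E64 may distort the normal value, and like the fragment, it may make different strains look alike. The survey could find six slow, similar isolates where there are quicker, varied ones.

Although used to block final rupture, E64 can also make vacuole rupture and poration take about twice as long. The cause is unknown, the evidence for hidden differences is thin, and laboratories report mixed results. Revise the plan so that all six are timed without E64, starting within 4.5 minutes of washout. Keep cells that have already burst, recording them as at or before the first frame. In independent experiments, run separate E64 dishes to check whether the gaps between isolates change.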